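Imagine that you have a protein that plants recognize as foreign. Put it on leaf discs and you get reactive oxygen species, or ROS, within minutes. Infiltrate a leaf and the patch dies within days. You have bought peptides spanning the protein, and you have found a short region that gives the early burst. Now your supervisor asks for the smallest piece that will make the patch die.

You will be tempted to infiltrate those peptides and believe whatever you see. But a peptide can give ROS and leave the leaf green, while those very residues on a carrier kill at one micromolar. Trust the green leaf and you may go hunting for a second epitope that does not exist.

So let peptides answer the ROS question, and ask the death question with fusions. Have E. coli make your core, plus longer and shorter versions, behind His-tagged maltose-binding protein, or MBP. Purify on nickel and leave MBP on. Match the molarities, staying well above the whole protein's half-maximal dose. Each leaf also gets the full-length fusion and MBP purified the same way. Watch from day two to day five, in three separate experiments. Believe a negative only when the fusion's mass is right, it keeps looking like MBP, and a longer fusion kills.

Why would a carrier matter? Stability and shape are untested guesses. We know this from only one family, so try your own core both ways.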